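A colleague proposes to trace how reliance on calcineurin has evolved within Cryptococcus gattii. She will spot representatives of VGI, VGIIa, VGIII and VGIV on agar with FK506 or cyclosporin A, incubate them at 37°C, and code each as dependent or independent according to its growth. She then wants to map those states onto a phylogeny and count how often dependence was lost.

The panel includes VGIIa, which typically tolerates both drugs on agar at 37°C. She would probably code it as independent, yet one such strain is known to need calcineurin for normal growth there. Deletion hurts it more than FK506 and, less clearly, cyclosporin A. Its need really is lower than that of sensitive strains on agar, but the advantage disappears in shaken liquid. Before inferring any losses, she should compare two independent deletion mutants with each tolerant parent and do likewise for a sensitive control, at 24°C and 37°C, then map agar and liquid dependence as separate characters.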